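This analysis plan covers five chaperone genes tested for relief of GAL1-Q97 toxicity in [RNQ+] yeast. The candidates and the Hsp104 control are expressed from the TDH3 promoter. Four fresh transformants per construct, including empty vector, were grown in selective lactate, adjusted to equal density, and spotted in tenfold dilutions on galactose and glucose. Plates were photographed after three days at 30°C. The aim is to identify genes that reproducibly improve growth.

A hasty ranking from the galactose photographs alone could mistake heavier loading for rescue, so each series will first be checked against its glucose partner.

We also considered whether plating straight from lactate could hide suppressors. That happens when candidate and polyQ are both switched on by galactose, so that aggregation outruns protection, and it calls for an overnight galactose preculture. Here the TDH3 promoter is constitutive, and the chaperones were being made well before Q97 appeared. The existing plates will therefore be scored as usual, with no preinduction.

For each transformant, we will record the greatest dilution showing growth on galactose and compare it with empty vector on the same plate. A plate is valid if Hsp104 rescues and vector is inhibited. A hit must outgrow vector consistently across independent transformants with comparable glucose growth. Poor growth on glucose will be reported separately.

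Hits will be retransformed and checked for Q97 expression. Rnq1 will be examined in supernatant and pellet before we claim protection of cells that retain the prion.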